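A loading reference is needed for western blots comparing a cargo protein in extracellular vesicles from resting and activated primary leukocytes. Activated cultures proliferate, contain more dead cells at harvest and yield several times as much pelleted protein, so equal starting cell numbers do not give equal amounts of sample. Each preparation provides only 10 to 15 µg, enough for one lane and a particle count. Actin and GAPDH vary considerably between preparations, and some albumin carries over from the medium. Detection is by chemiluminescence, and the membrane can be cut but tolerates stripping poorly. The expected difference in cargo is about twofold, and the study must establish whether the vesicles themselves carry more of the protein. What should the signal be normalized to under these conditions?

Normalize to particle number, loading equal particles per lane, because your question is cargo per vesicle. Albumin and dead cell material distort total protein, and actin and GAPDH are too variable.

Debris also counts as particles, so clear it at 2,000 and 10,000 × g, record viability and, if yield allows, remove albumin by size exclusion. Count everything with identical settings, including a medium blank.

Image a total protein stain to check transfer, then cut the membrane for cargo, CD81 or syntenin, and calnexin, as sizes permit. The vesicle marker is only a cross-check, since activation can change it, while calnexin flags debris.

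Establish the linear range with a lysate dilution series, since saturation easily hides twofold differences, and compare at least three donor pairs. Confirm vesicle association by density flotation of pooled material.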